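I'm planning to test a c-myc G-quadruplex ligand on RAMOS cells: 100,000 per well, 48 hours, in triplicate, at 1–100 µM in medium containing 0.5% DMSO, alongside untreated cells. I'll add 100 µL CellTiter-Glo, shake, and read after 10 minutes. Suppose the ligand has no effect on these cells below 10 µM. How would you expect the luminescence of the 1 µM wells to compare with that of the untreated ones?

A RAMOS cell in a 1 µM well encounters a ligand that, by assumption, does nothing to it. Its experience differs from that of an untreated cell only through the 0.5% DMSO, roughly 70 mM, if the untreated medium contains none.

The solvent crosses the membrane and equilibrates within minutes, so any osmotic disturbance is brief. The cell then spends two days growing in it. DMSO can slow lymphoid cells and lower c-myc expression, but marked effects generally require about 1 to 2% or more. At 0.5%, a rough expectation is between no loss and a 10 to 15% loss of signal. Halving the signal would require the loss of an entire doubling out of about two, which is unlikely at this dose.

Meanwhile, the cell and its neighbours consume nutrients. Assuming 100 µL cultures, they start at a million per mL and will probably be crowded and slowing by 48 hours. This could blunt sensitivity to growth inhibition at higher ligand doses, and the ATP level may approach the top of the assay's linear range. However, both sets of wells experience the same crowding, so it should not separate them. At the end, both cool on the bench and lyse within minutes of reagent addition, which preserves their ATP for measurement. The DMSO, now diluted to about 0.25%, should have a negligible effect on luciferase.

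The 1 µM wells should therefore give about the same luminescence as the untreated wells, roughly 90 to 100% with ordinary scatter on either side. Including wells with 0.5% DMSO alone would measure any small offset and provide the best baseline for the curve, but the solvent is unlikely to create a substantial apparent drug effect.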